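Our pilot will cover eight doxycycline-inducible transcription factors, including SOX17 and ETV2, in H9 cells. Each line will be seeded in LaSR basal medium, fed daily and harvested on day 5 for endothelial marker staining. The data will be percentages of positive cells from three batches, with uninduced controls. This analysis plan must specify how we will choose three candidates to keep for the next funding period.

Keeping the three highest scorers is the obvious rule, but it could discard strong factors. Day 2 replating lifts SOX17 in H9 from a few percent VE-cadherin-positive to nearly half, and plain DMEM/F12 roughly triples ETV2 conversion over LaSR basal.

We will therefore induce every candidate in LaSR basal, mTeSR and DMEM/F12, with and without day 2 replating, alongside uninduced controls. Growth factors and maintenance medium will stay constant. On day 5 we will count cells and score VE-cadherin, CD34 and CD31 separately. Candidates will be ranked under their best conditions, and called inactive only if consistently low despite verified expression.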